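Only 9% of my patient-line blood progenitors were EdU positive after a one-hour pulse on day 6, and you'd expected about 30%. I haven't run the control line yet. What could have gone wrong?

Possibly nothing. My 30% was an estimate, and the patient line may really cycle slowly or mature early. Otherwise, the likeliest causes are crowded or underfed cells, weak labelling, or dead cells in the gate.

Look at your existing plot, gated on live singlets. A bright, separate 9% suggests that few cells were in S phase, whereas a dim smear suggests poor labelling.

Next, run patient and control together on day 6, below a million cells per mL and fed the day before. Add 10 micromolar EdU directly to the warm cultures for an hour, and make the click mix with fresh ascorbate additive. Include a no-EdU tube, a DNA stain and any fast-growing line. If that line labels poorly, replace the reagents. If only the patient cells stay low, compare within the CD34-positive gate and confirm in another differentiation.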